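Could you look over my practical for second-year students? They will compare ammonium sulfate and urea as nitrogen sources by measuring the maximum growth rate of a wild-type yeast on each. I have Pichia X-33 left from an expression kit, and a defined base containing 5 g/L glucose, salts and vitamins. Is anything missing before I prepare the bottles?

I would switch to Y-11430 (CBS7435), the true wild type. X-33 has a weakened His4 (C557G), plus over 70 other mutations from GS115. Its sluggish histidine production could mask differences between your nitrogen sources.

If you keep X-33, put 40 mg/L histidine in all precultures and class flasks. Have students plot hourly ln(OD) against time and take the exponential slope. Confirm beforehand that 80 mg/L gives no steeper line, raising the dose if it does. Because histidine contains nitrogen, also include a control with histidine as the only nitrogen source.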